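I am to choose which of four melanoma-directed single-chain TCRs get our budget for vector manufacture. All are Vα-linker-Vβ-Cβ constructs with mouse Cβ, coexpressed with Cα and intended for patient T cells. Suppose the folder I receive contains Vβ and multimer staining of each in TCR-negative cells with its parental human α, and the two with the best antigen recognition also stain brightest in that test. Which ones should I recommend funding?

The natural first move is to cross off the two bright ones as bad mispairers. That could cost me two usable receptors. A lone α can bring this design to the surface, whereas full-length human β can remove most of that pairing. Patient cells have β, which probably competes too. The folder tells me only what can pair.

I cannot interpret its multimer data cleanly either, since an intact receptor might bind after merely borrowing Cα from the α chain. Here is what I need.

First, I will make a CDR3α point mutant of each candidate and check that, with Cα, it reaches the surface without binding multimer. Binding restored by parental α will then mean Vα replacement.

Second, I will run each mutant alone, with Cα, with parental α, and with parental α plus human β from a different Vβ family. Those last two samples matter most for the shortlist. Alongside them go the intact receptors with Cα, with and without an unrelated α, to show how much useful binding remains.

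Third, I will stain for Vβ and multimer. Where parental α rescues nothing, I will try other α chains by Vβ staining, as they differ widely.

Fourth, I must not trust a clean result with β too far. Functional hybrids can still form in primary T cells overexpressing parental α. I will test each mutant that way, against a Cα background, for multimer binding and responses to processed antigen and pulsed peptide, using 10^−6 M for proliferation. Peptide can expose hybrids that barely respond to processed antigen.

Fifth, any persistent mispairer gets a disulfide between Vα and the linker's C-terminal end, followed by retesting. This reduces replacement, though some activity can remain.

I will hold the manufacturing order, retain every candidate whose restored binding disappears with β, and allocate the money after the primary-cell results.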